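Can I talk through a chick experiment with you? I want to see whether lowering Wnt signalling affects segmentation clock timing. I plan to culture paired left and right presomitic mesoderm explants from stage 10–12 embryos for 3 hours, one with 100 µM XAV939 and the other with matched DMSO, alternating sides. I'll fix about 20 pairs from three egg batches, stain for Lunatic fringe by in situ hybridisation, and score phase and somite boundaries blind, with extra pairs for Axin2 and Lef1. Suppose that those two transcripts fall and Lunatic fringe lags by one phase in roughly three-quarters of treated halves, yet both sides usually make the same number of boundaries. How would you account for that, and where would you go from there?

The two readouts have different resolutions. With a 90-minute period, controls complete about two cycles in three hours. One phase is very roughly 30 minutes, so lagging halves complete about 1.7 cycles, equivalent to a period near 110 minutes if slowing is uniform. Boundaries are counted in whole numbers, and a third of a cycle would change the count in only about a third of lagging pairs, or a quarter of all pairs. Moreover, the boundaries forming during culture arise from anterior tissue that was largely patterned before treatment. Equal counts are therefore expected.

General toxicity is worth weighing at 100 µM. To explain the result, it would have to slow transcriptional oscillation within three hours while sparing the travelling pattern and boundary formation. Dying tissue would more probably show weak or disordered staining and poor segmentation. Disrupted division is also an unlikely cause, since the cell cycle lasts roughly nine or ten hours and only a minority of cells would reach mitosis during treatment. Lower Axin2 and Lef1 alongside robust Lunatic fringe supports pathway inhibition over a general transcriptional collapse, although a subtler off-target contribution remains possible.

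A single endpoint also cannot distinguish a longer period from a one-off phase shift, or formally from an advance of two phases. The latter would require considerable acceleration and is the less economical reading.

The likeliest account is that reduced Wnt signalling modestly delays the clock, too little and too recently to alter somite number. The next step is a time course, for example at 1.5, 3, 4.5 and 6 hours. A longer period predicts a growing lag, reaching about two phases by six hours, with boundary deficits emerging later, whereas a reset predicts a constant offset. A dose series, an unrelated Wnt inhibitor and attempted rescue by stabilising β-catenin would strengthen the attribution, with cleaved caspase-3 and phospho-histone H3 staining as simple supporting checks.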